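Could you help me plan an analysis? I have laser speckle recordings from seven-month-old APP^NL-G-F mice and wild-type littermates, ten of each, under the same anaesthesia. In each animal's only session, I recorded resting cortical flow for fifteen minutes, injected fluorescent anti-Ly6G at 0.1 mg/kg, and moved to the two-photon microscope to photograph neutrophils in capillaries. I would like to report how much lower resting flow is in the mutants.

Most people would start by comparing the two group means, and here that is right.

The comparison can mislead when anti-Ly6G is already circulating during the flow recording. Even a labelling dose can increase flow in amyloid mice but not wild-types, probably by making neutrophils less adhesive, which narrows the gap. That evidence is limited and labs disagree, so anyone measuring after injection should check with before-and-after recordings. Your speckle recordings ended before the injection, and there were no earlier sessions, so the antibody cannot have affected them.

I would proceed as follows.

1. Choose matching cortical regions while blind to genotype, avoiding large surface vessels.
2. Average the flow index over the resting period to get one value per mouse.
3. Calculate the deficit as 1 − (mutant mean/wild-type mean).
4. Compare the groups with Welch's t-test, and bootstrap mice for the deficit's confidence interval.
5. State the order of procedures in your methods.

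Report the result as the model's resting deficit in speckle flow index. It needs no correction or additional cohort.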